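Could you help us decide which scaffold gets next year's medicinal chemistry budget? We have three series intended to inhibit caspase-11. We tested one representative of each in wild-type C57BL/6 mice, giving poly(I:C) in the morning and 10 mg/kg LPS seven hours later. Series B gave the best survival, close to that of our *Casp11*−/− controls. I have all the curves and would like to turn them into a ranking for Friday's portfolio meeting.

Curves like yours arise when poly(I:C) induces caspase-11 and LPS then activates it. LPS also activates TLR4, and at 10 mg/kg death can require both. Series B could therefore lead your ranking simply by being the best TLR4 blocker.

Before committing the budget, titrate ultrapure LPS in PBS around 25 mg/kg in primed wild-type, *Tlr4*−/− and *Casp11*−/− mice. That starting figure rests on limited evidence and may move with your colony and lot. Take the lowest dose that reliably brings the TLR4 knockouts to humane endpoints while the caspase-11 knockouts still fare better. Expect only about a quarter of the latter to live, and resist easing the dose to save more.

Retest each series against vehicle in wild-type and *Tlr4*−/− animals, sizing log-rank comparisons from your pilot and watching beyond 48 hours for late deaths. Advance series that protect without TLR4 and also bind or inhibit the enzyme, since a gasdermin D blocker could rescue too. If no dose qualifies, base the ranking on the biochemistry. On Friday, present the order as unresolved.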